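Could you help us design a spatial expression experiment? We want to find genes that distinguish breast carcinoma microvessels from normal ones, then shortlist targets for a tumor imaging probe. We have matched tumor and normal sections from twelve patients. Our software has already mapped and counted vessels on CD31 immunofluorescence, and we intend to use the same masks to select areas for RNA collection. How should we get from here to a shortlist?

Your shortlist depends on which normal vessels enter the reference. CD31 captures most carcinoma vessels but may miss most normal lobular capillaries, which often show CD36 without detectable CD31 or von Willebrand factor. Your reference could be dominated by larger vessels, making a gene common in healthy capillaries look tumor-specific.

1. Before collecting RNA, co-stain a few pairs for CD36 and CD31. Experience differs among laboratories, so establish whether this happens in your material. Optimize CD31 on lobular capillaries and threshold against controls lacking primary antibody.
2. Verify CD36-only structures by their laminin sheaths, single-file red cells, and junctions with CD31-positive vessels. Mask out adipocytes, and use vimentin to help remove plasma cells.
3. Rebuild the masks in both tissues from validated vessels bearing either marker. Keep intralobular, interlobular, and tumor regions distinct.
4. Count each vessel once, and divide CD36-only vessels by the total to see what the old masks omitted.
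5. Compare expression within patients, allowing for pericyte RNA in the masks. Retain candidates that are low in both lobular capillaries and larger normal vessels.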